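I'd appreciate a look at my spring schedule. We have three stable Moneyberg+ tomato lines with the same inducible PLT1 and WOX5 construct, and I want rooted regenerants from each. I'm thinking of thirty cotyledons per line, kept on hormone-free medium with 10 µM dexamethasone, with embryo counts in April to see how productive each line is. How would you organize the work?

Put the dexamethasone in alginate beads on top of the cotyledons, and keep it out of the agar. Your present plan could spend a month producing sheets of globular structures that go no further. Expect a smaller number of embryos with beads, but these reach the cotyledonary stage and can give plants.

On setup day, let 10 µl drops of sterile 1.6% alginate solidify in excess 1% calcium chloride. Bathe them for over an hour in liquid MS containing vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8). Follow with the same medium plus 10 µM dexamethasone. Two hours of loading and one bead per adaxial surface are starting suggestions. The agar stays hormone-free.

As for the reason, crowding could set embryos in competition, or the tissue could have too much PLT1 and WOX5 overall. It is also possible that induction simply lasts too long and beads provide a fading dose. None of these is proven, and the advice is the same under each.

Compare your lines by cotyledonary embryos per explant from four weeks, and schedule shoots for about week eleven.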